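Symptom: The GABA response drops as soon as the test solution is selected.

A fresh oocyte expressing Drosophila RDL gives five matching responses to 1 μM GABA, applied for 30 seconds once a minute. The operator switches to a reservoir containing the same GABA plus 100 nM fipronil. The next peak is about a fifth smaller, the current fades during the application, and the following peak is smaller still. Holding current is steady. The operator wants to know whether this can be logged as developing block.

This is the expected onset of inhibition, and it can be logged that way.

Early responses can mislead with an allosteric antagonist that potentiates on first contact. Lotilaner, delivered with low GABA to unexposed Drosophila RDL, lifts the first peak to roughly 130% of control before later peaks settle near 70%. This reservoir contains fipronil, however, which inhibits from the first pulse. An immediate reduction that deepens with further exposure is its normal behavior, and the lack of an initial rise does not indicate a fault.

Complete the routine checks and analysis as follows.

1. Confirm that the control peaks show no downward trend. Five matching responses make ordinary rundown an unlikely cause of the drop.
2. Check the preparation record to see that both reservoirs contain the same GABA and solvent concentrations, and confirm that they flow at the same rate.
3. Verify that the clamp held its command voltage. Subtract the holding current measured just before each application.
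4. Read the peak and the current at 30 seconds for the final control pulse and for every fipronil pulse.
5. Calculate the percentage remaining as 100 × test current / corresponding control current. Compare peak with peak and end with end, so that normal desensitization is not counted as block. Subtract from 100 to obtain percent inhibition.
6. Plot the values in pulse order. Expect more inhibition at the end of the first pulse than at its peak, because block accumulates during the application.
7. Clean the lines and chamber, then repeat on fresh oocytes to estimate the variation between cells.

If these checks pass, nothing needs repair. Record the drug concentration and exposure time beside each value, since the block was still deepening when it was measured.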